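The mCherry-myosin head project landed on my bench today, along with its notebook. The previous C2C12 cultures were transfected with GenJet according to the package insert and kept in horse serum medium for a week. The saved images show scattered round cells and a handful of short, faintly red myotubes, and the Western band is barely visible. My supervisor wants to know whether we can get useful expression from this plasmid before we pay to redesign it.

I should not blame the plasmid yet. The insert calls for transfecting cells in suspension, which gives just this sort of poor differentiation. Detachment plus concentrated polymer may be responsible, though that is unproven. More cells will not rescue it, and transfecting finished myotubes fails too. I need to treat myoblasts where they have grown.

I will put 300,000 into each 35 mm dish and give them around 36 hours to reach 95% confluence. The complexes need 2 µg plasmid, 8 µL GenJet and 200 µL serum-free DMEM, with 15 minutes on the bench. I will drip them onto cells covered by only 200 µL of additional serum-free DMEM. They get 20 minutes in the incubator, then 2 mL growth medium for 3.5 hours, then a PBS rinse and differentiation medium, refreshed daily.

On day 7, I will look for long myotubes first, then photograph five random fields at fixed settings and run a blot. The timing has thin support beyond one construct, so I will harvest spare dishes on neighboring days.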